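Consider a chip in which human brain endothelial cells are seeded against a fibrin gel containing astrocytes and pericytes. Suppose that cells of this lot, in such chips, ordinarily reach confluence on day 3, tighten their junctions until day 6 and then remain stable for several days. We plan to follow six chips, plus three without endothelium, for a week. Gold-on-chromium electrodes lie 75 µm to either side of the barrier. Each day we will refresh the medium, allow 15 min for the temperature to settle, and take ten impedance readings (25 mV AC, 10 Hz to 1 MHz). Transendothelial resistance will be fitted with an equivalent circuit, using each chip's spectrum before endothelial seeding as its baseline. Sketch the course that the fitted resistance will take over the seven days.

Let's start with what resistance measurements were built around: tight epithelia on filters, with distant electrodes and a stable background. We have a leakier endothelium, close electrodes and a living gel, so we should check what carries over.

First, could we hurt the cells? Putting 25 mV across 150 µm gives roughly 1.7 V/cm. Even if the entire voltage fell across one membrane, we would be about tenfold below the few hundred millivolts needed for electroporation. Brief AC sweeps this small also cause negligible heating or electrolysis on gold, so daily readings should leave the barrier intact.

Next, can we see a modest barrier against a background that may drift? Our 150 µm of medium and watery gel contributes roughly 1 Ω·cm², against perhaps tens for the endothelium. Remodelling would have to change the gel's resistance many times over to rival that. Electrode polarisation is large at low frequencies, but the broad sweep lets us fit it separately. Fresh medium and the settling period limit conductivity changes, and the three chips without endothelium will reveal any remaining drift.

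So, counting from endothelial seeding, we draw a curve that starts near zero above baseline and rises only slowly on days 1 and 2, while current escapes through uncovered patches. It steepens around day 3 as the last gaps close, keeps climbing through days 4 and 5 as junctions tighten, and levels off at day 6. Day 7 stays on that plateau, while the chips without endothelium remain near baseline throughout.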